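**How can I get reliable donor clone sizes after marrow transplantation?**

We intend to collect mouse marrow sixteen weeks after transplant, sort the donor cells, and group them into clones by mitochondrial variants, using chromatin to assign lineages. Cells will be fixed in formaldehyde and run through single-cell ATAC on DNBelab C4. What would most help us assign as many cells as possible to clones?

**Best answer**

Clone assignment depends on mitochondrial coverage per cell, so start with the fixative. Formaldehyde can give poor mitochondrial recovery on C4, while methanol-fixed marrow yields roughly half mitochondrial fragments. Use 1 mL of precooled absolute methanol for 10 minutes on ice, wash in cold PBS, and then permeabilize. Methanol's lead is established only in certain cell lines, so if you have spare marrow, compare unique mitochondrial fragments per cell and nuclear signal under both fixatives at matched lysis and depth. Otherwise, fix your donor cells in methanol.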